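To a root microbiologist, few colonies from a washed seedling would normally mean poor colonisation. But some Bacillus strains grow in heavy clumps that fall away during washing, so the low count can conceal abundant growth on the root.

A missing gene can deceive a genome analyst too. FALCON-Phase, which separates the two parental copies of a genome, trims off ends that don't align, along with any genes they carry. Both apparent absences are created by the step that chooses what to keep.

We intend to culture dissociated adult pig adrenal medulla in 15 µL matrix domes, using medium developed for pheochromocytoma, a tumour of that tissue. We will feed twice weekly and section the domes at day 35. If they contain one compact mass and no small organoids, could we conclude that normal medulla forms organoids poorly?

Sectioning keeps only the dome, as washing keeps only firmly attached bacteria and trimming only aligned sequence. Growth elsewhere would be scored as no growth, so the conclusion would be premature.

In adult pheochromocytoma cultures, organoids can appear outside the dome from about two weeks, while cells inside contract into a separate dense cluster. Pig cells may or may not behave similarly. To find out, account for the entire well:

1. Scan wall to wall at plating and every week.
2. Inspect spent medium before discarding it.
3. Record compact masses separately from organoids.
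4. Save the medium and rinse the surrounding floor before fixing the dome, and examine both fractions.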